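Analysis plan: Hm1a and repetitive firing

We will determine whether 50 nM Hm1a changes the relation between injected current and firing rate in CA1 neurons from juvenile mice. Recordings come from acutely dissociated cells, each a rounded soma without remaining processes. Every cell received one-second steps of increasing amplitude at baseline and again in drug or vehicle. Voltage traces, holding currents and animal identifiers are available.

Count spikes at identical current amplitudes before and after treatment, and compare the within-cell changes between drug and vehicle. The primary outcome will be the change in area under the firing rate versus current curve, with cells grouped by animal in the statistical model. We will confirm that starting voltage and access resistance remained stable.

Long steps can be misleading when the question is whether neurons in a slice respond to a sodium channel activator. Current delivered at the soma probably bypasses dendritic amplification of synaptic input, so rates may hold steady while synaptically evoked firing increases. That situation calls for a fixed synaptic stimulus that initially fires the cell on half the trials.

Our cells have neither dendrites nor a working synaptic pathway, so there is no such amplification for the electrode to bypass. Somatic repetitive firing is also the property we set out to measure. The standard analysis will therefore proceed on the existing recordings, and its conclusions will apply to firing rates in isolated somata.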